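A nematode with one neuron type silenced can still learn an odour. Silence it together with several other types and learning nearly vanishes. Its companions probably cover for it when it alone is off.

Similarly, non-replicating HIV particles, opened with too little pore-forming peptide, make DNA without the small molecule normally needed to stabilise their core, possibly because leftover membrane supports it. In both cases, a likely backup conceals a real contribution.

**Exercise**

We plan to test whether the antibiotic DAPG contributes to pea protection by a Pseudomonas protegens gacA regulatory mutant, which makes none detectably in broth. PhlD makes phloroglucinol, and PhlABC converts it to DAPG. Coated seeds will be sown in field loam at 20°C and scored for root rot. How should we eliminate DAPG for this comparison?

**Solution**

A disease score cannot show whether a blocked step has been bypassed, and a bypass makes the target seem irrelevant. Like the companion neurons or leftover membrane, the loam and its inhabitants may provide what we remove, here phloroglucinol. Protection would persist and be credited to something else. We cannot readily strip away an unidentified supplier, so we must block the use of its supply.

Deleting phlD cannot exclude DAPG, because the downstream enzymes retain activity even without gacA. Delete phlA in frame in the gacA background, and compare it in loam with the parent and a gacA phlD strain. Grow all three on agar with and without 50 µg/mL phloroglucinol, expecting HPLC to show restored DAPG in all but the phlA mutant. If that strain alone also protects less, DAPG from external precursor probably contributes.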